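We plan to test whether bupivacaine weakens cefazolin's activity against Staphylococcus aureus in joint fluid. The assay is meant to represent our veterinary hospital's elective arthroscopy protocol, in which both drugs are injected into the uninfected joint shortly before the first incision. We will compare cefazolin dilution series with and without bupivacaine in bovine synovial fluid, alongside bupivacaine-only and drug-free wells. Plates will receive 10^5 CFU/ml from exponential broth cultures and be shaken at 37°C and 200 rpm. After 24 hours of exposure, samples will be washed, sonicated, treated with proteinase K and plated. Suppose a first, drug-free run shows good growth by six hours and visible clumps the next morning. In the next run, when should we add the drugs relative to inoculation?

In your hospital's protocol, the joint is uninfected when both drugs go in. Any staphylococci would most likely arrive afterward, from the skin or instruments, and enter fluid that already contains cefazolin and bupivacaine. That is the encounter the plate needs to reproduce.

An ordinary susceptibility assay puts dispersed, growing bacteria into prepared drug dilutions. It can flatter an antibiotic when the real target is an established joint infection, because S. aureus gathers with fibrinogen and other synovial components into aggregates that tolerate treatment. Your overnight clumps might therefore seem to argue for letting aggregates form before dosing. But they developed during hours without any drug, a head start that bacteria entering these joints should not get.

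Nor does good growth at six hours make that the time to dose. It shows that the fluid supports multiplication, which cefazolin needs in order to kill. Waiting would raise the bacterial load and allow aggregation, possibly weakening cefazolin enough in both arms to hide an effect of bupivacaine. Your inoculum is already exponential, so it needs no recovery period.

Clumps may still form quickly with the drugs present, but that could happen in the patient too and belongs in the result. Their tendency to lower colony counts is addressed by sonication and proteinase K, while washing limits drug carryover. Any antibacterial action of bupivacaine itself should show in the bupivacaine-only wells. Shaking is an imperfect imitation of a joint, but it is shared across conditions and gives no reason to change the order.

Add both drugs to the synovial fluid first, then inoculate after roughly your usual interval between injection and incision, counting the 24 hours from inoculation. As the one precaution, add the bacteria as a small, well-dispersed volume straight from diluted broth, since preparing the inoculum in drug-free synovial fluid could let them clump before exposure. I am confident this is the right timing for your prophylaxis question, whichever way the bupivacaine comparison turns out.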